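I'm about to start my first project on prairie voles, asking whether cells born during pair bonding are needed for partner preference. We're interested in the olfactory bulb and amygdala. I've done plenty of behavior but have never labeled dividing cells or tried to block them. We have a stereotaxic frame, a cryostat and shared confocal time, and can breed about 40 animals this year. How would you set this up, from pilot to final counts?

I'd establish when cells are born and whether you can suppress them before testing necessity. New neurons take weeks to mature, so cells born during pairing are more likely to affect bond maintenance than preference at 24 hours.

1. Use about six voles of one sex to pilot labeling. Give BrdU at 50 mg/kg intraperitoneally daily for the first three days of pairing, and perfuse at two days or four weeks afterward.
2. Use another six to compare vehicle with ventricular AraC, starting from the mouse regimen of 2% at 0.5 µl/hour for seven days. Verify coordinates with dye, monitor weight and aim for at least 70% SVZ suppression, since the SVZ supplies the bulb. Keep BrdU intraperitoneal and count the amygdala too, because ventricular drugs may miss progenitors that far lateral in rats, and voles could be similar. If only the SVZ drops, pilot local amygdala infusion or focus on the bulb. Temozolomide is an alternative if partners damage implants, but needs its own dose pilot.
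3. Randomize about ten animals each to vehicle and AraC spanning pairing, with the same BrdU schedule. Partners and strangers also count against your 40, so source extra adults or shrink the design.
4. Run three-hour preference tests at 24 hours and four weeks, checking mating, locomotion and odor discrimination.
5. Perfuse with 4% paraformaldehyde, cryoprotect in 30% sucrose and cut at 40 µm. Denature in 2 N HCl for 30 minutes at 37°C, then stain for BrdU and NeuN.
6. Count blind, using every sixth bulb section and every second amygdala section, and confirm colabeling by confocal.

AraC also blocks glial division and is not region specific, so a deficit would implicate dividing cells wherever it reached. An intact preference says nothing about new amygdala cells unless their counts fell.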